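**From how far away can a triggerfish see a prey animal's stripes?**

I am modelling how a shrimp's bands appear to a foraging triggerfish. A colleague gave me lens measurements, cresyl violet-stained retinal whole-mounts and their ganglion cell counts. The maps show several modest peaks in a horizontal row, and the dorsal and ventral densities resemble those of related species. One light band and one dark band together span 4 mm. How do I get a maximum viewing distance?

**Best answer:** Look at the slides before using those counts. Thick vitreous can cling hardest along the horizontal meridian, weakening the stain where cells are densest. A continuous streak then resembles your row of peaks, with a maximum perhaps two to three times too low, while peripheral counts stay normal. That would shorten your distance by roughly 30 to 40 percent.

Compare the gaps and peaks with the periphery. Well-stained, widely spaced cells indicate real low density, whereas faint areas are missing data. If these overlap the likely streak, prepare another retina, removing the vitreous thoroughly without scraping the cell layer. The size of this error rests on little evidence, so recount instead of multiplying. Accept separate peaks if they recur in clean, evenly stained retinas.

With a trustworthy peak D in cells/mm², take f as 2.55 times the lens radius in millimetres and a = arctan(1/f) in degrees. Acuity is √D/(2a) cycles/degree. Your distance in millimetres is about 4 × 57.3 × acuity, although behavioural performance is usually poorer.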